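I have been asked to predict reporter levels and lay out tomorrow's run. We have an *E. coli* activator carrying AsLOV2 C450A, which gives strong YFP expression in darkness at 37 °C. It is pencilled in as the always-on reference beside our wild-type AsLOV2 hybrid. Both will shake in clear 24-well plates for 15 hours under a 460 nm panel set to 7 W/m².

A quick prediction of "no cysteine, so full YFP" would probably put this reference at the wrong end of the scale. C450A prevents the normal photoadduct, but hours of blue light can still turn the hybrid off. Flavin photoreduction is the likely route, though that is unconfirmed in these hybrids. I cannot count on shaking to prevent it.

First I need the dose. Fifteen hours is 54,000 seconds, and multiplying by 7 W/m² gives 378 kJ/m². An overnight dose near 350 kJ/m² is sufficient, with the threshold unknown. I will therefore predict low YFP for both illuminated hybrids. For C450A, my starting estimate is a drop of tenfold or more, by analogy with heat inactivation. The evidence across effectors is thin, so the run must test this.

Next come the conditions. I will prepare matching plates for 37 °C darkness, 37 °C light and 41 °C darkness. The dark plates need shielding throughout growth, since stray light could lower my baseline.

Each plate gets the insert-free activator, which becomes our always-on reference and reveals nonspecific effects. Each also gets a strain without activator to define background. I will measure the temperature inside the wells, because a few degrees from the panel could imitate a light response.

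At harvest, I will divide YFP by culture density, then divide the 37 °C dark value by each treated value. A brief transfer through room light should matter little. I will call it photoswitching if the illuminated hybrid falls toward background while the insert-free strain stays bright and the temperature holds.

Finally, if we still want C450A as an unresponsive control, I will vary illumination time at a fixed harvest age and use it only on a schedule it tolerates. Adding G528A/N538E might weaken its light response, but that version would need the same check.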